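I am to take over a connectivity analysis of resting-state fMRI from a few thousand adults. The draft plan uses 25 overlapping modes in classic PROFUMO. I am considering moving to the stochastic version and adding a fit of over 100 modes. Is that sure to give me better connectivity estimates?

No, it isn't. Staying at 25 merges distinct signals and can leave connectivity far less consistent across people. But any consistency I gain could reflect either fewer spurious edges or shrinkage toward the group prior, so it won't prove accuracy.

I might not even get the extra modes. Classic PROFUMO can eliminate all but about 40, and switching alone may not rescue them.

I'll run both scales stochastically, count the non-empty, non-artefactual modes in the group and in individuals, and adopt whichever fit better predicts a spare trait under cross-validation.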